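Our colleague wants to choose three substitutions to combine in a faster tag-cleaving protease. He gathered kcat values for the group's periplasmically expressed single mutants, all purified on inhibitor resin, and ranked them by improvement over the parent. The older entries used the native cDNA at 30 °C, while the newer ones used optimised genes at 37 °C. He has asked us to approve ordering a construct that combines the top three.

Hold the order, because the ranking may reflect how the proteins were produced. In a protease that folds with difficulty, codon choice and culture temperature can change apparent kcat severalfold, and inhibitor resin may retain impaired molecules alongside good ones. Introduce the candidate substitutions into the parent's exact gene, express everything at one temperature, and purify identically. Rank again using independent preparations, and combine only substitutions whose gains exceed the variation between preparations. Evidence for this effect is narrow, but making the parent both ways will test it locally. Rescaling the old entries cannot replace the matched comparison.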